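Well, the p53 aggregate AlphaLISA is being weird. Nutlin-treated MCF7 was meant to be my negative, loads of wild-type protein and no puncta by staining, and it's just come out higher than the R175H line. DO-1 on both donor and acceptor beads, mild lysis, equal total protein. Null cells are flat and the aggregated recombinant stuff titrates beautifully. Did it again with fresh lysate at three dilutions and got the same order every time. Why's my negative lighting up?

Most likely you're detecting normal p53 tetramers. Each carries four DO-1 epitopes, so it can bridge the beads without aggregating, and nutlin gives you lots of them. Your null and recombinant controls don't test for that.

To confirm, run both lysates over Superose 6 and assay the fractions. MCF7 signal should follow native p53, with large aggregates near the void. More quickly, spin at 100,000 g for 30 minutes, which should leave most tetramer signal in the supernatant.

For the fix, try pairing DO-1 with PAb240, whose epitope is buried in native tetramers and exposed by unfolding. It can also bind unaggregated R175H, so check how much signal runs near the void. An aggregate conformation antibody such as OC or A11 is an alternative. Choose the pair that best separates R175H from nutlin MCF7 and leaves MCF7 near blank, even if its recombinant signal is weaker. Match inputs for total p53, and if neither pairing works, quantify the void fractions with your existing assay.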